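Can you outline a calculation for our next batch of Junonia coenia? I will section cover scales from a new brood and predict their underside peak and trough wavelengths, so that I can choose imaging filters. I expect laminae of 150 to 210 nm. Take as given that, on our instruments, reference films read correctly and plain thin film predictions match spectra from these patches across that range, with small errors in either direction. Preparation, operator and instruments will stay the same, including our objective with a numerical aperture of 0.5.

You can use the plain film model directly. The known difficulty with Junonia and Precis cover scales is that underside features can appear roughly 60 nm redder than a model built from sections predicts. Labs get different results, which is why each should check spectra against sections for itself. You have that comparison for the same patches, thickness range and equipment, and it shows no consistent shift.

1. Prepare the new scales in your usual way, taking them from evenly colored areas.
2. Measure the lamina edge-on. One workable way is to tilt the stage until the visible face switches from upper to lower at the measurement site. If your established procedure differs, keep it, since your agreement rests on that procedure.
3. Collect at least twelve thickness readings across at least three scales per patch.
4. Model a film in air with an index n of 1.56. For thickness d and internal ray angle θ, peaks fall at λ = 2nd cos θ/(m + ½), and troughs at λ = 2nd cos θ/m. Here m is a whole number, starting at zero for peaks and one for troughs. Obtain θ from the angle of incidence using Snell's law.
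5. Calculate full reflectance curves and average them over your thickness readings and your illumination cone of 0–30°. Read the peak and trough positions from the averaged curve.
6. Choose filter bands around those positions, wide enough to cover the variation among scales and your usual prediction error.

Adding an offset taken from another lab would put an error into predictions that already agree with your spectra. A change of preparation, instrument or scale type would be a reason to repeat the comparison, but this batch involves none of those. Select the filters from the uncorrected predictions.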